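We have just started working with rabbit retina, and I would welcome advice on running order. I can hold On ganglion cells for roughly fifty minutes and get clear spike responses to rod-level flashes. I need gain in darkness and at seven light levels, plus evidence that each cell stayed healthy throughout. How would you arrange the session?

Put all darkness first, with several flash strengths. Next, choose a dim background giving linear, repeatable responses, trying 0.05 isomerizations per rod per second initially. Revisit it with an unchanged flash after each level, and discard segments where settled gain remains shifted beyond trial variability.

Revisiting darkness could mislead you. In macaque On parasol cells, weak dark responses are suppressed and can grow after light that barely bleaches, disguising deterioration. Rabbit may differ, so test whether exposure changes dark gain while your dim reference holds steady.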